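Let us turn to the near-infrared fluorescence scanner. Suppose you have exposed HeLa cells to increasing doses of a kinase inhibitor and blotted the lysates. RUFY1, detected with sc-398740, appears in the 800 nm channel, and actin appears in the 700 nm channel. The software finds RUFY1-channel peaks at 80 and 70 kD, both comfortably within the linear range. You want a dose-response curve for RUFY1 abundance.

Those peaks form wherever fluorescent secondary antibody finds bound primary, whatever protein lies underneath. A scanner therefore records cross-reactivity just as film does. In HeLa, sc-398740 gives a genuine long-isoform peak at 80 kD. Its 70 kD band sits where short RUFY1 belongs, yet silencing RUFY1 leaves it standing, which marks it as non-specific.

Integrate both and you build a false floor into your curve. If that lower peak were a steady third of the vehicle signal, even complete loss of RUFY1 would appear to level off at one third.

Set the integration limits around the 80 kD peak alone, and make sure the automatic background region misses the other. Divide the corrected intensity by actin, then by the average vehicle ratio on that membrane. Plot this as long-isoform RUFY1, because total RUFY1 is beyond what you have validated.

The evidence here is narrow, and the cross-reacting protein is unidentified. Give one lane to a knockdown covering all isoforms, and confirm that your chosen peak collapses.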